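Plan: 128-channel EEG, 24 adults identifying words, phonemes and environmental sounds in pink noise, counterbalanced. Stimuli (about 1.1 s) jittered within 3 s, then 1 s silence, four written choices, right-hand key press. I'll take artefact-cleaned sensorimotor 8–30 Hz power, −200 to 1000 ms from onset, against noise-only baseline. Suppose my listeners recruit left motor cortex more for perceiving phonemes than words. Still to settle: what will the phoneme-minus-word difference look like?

The sign follows from how sensorimotor rhythms behave. Mu and beta oscillations are strong when motor cortex is idle and weaken when it is engaged. Greater recruitment therefore means lower 8–30 Hz power relative to the noise-only baseline.

The main competing explanation is preparation of the right-hand key press, which also suppresses these rhythms over the left hemisphere. However, the analysis ends 1000 ms after onset, and the choices appear only after the stimulus has finished and a further second of silence has passed. Listeners cannot select a particular key before seeing the options, and the jitter weakens the link between stimulus onset and response time. General readiness may still lower power, but the hand and response procedure are the same for phonemes and words, so this should largely subtract out. To explain the contrast, readiness would have to differ systematically between conditions well before a response is possible. That is unlikely to dominate, although it makes left lateralisation against baseline alone weaker evidence than the difference between conditions.

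A second consideration is that phonemes might be harder to identify in noise, increasing attention-related alpha suppression that spreads to central electrodes. A large accuracy gap could add to the contrast, but nothing given establishes one, and such an effect would tend to be broader or more posterior. Accuracy and scalp distribution will help distinguish it.

Under the stated supposition, the phoneme-minus-word difference should be negative over left central sensorimotor electrodes, around C3, with a weaker difference on the right. It should be near zero before onset, emerge over the first few hundred milliseconds and persist through much of the stimulus, in mu, beta or both. A rough plausible size is a few tenths of a decibel to 1 dB. For example, −1.0 dB for phonemes and −0.4 dB for words would give −0.6 dB, meaning stronger desynchronisation for phonemes.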